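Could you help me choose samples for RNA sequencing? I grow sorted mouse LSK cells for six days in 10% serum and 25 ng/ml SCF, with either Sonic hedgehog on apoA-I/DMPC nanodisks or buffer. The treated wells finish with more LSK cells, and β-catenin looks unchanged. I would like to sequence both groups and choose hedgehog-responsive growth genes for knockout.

Add an empty-disk group before you sequence. The particles alone can expand total and LSK cells without detectably stabilizing β-catenin, so your knockout candidates could be carrier-response genes. Reports of HDL holding progenitors back in mice or after LDL stimulation do not rule this out.

1. Split each independent sort among buffer, empty disks and hedgehog disks. Give both disk groups the same lipid mixture, lipid and apoA-I doses, and feeds, and equalize detergent throughout.
2. Include a six-day empty-disk titration. Support for the effect is narrow and its mechanism is unknown, so check it in your hands.
3. Obtain viable totals and multiply by LSK frequency. For both counts, calculate empty over buffer and hedgehog over empty within each sort.
4. Re-sort LSK cells for RNA, and include the original sort as a blocking factor.
5. Choose candidates from hedgehog versus empty disks. Use empty versus buffer to describe the carrier response.

If hedgehog disks do not outgrow empty ones, postpone the knockouts, because you have not yet shown hedgehog-dependent growth.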